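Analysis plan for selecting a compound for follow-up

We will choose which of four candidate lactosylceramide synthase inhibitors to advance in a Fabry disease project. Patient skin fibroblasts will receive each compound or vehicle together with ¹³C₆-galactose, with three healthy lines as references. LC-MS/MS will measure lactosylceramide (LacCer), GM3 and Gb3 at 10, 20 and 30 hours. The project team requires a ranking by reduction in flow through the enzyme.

The ranking will rest on all the hexose-labeled forms of each product. Labeled LacCer and GM3 will be defined as M+6 plus M+12, and labeled Gb3 will also include M+18. The corresponding singly charged precursor offsets are 6.02, 12.04 and 18.06. Doubly labeled LacCer and GM3 predominate in skin fibroblasts, so an M+6 endpoint would judge compounds on less than one third of those labeled lipids.

All wells will be labeled with 2.5 mM tracer in regular DMEM at 25 mM glucose. Glucose will not be reduced, since that may shrink the labeling against which inhibition is measured.

At each harvest, labeled amounts of the three lipids will be summed and divided by protein. GM3 and Gb3 belong in this total because their synthesis uses up LacCer. Inhibition will be calculated as 100 × (1 − treated total / vehicle total). The healthy lines, whose rates naturally differ, will supply a reference range at each time.

The compound with the greatest mean inhibition across the three harvests will advance.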